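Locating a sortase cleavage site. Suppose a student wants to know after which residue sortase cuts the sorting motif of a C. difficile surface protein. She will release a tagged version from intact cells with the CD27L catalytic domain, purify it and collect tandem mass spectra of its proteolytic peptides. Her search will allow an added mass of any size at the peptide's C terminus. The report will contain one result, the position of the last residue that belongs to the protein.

Ordinary peptide sequencing answers this question. Generate candidate peptides ending at each position in and around the sorting motif, and let the search treat the attached wall material as a single added mass. Follow the b ions toward the C terminus, and check that the y ions carrying the addition agree with them. Inspect the spectrum by eye to make sure that the fragments cover the last few protein residues. The expected endpoint is the motif's threonine.

This preparation needs more care when the aim is to describe the wall peptide itself. Although CD27L is a presumed amidase, the stems on protein released this way lack L-Ala and begin at D-Glu, as established for one overexpressed, tagged protein in one strain. The main stem ends in alanine and weighs exactly as much as an untrimmed tripeptide, so its order has to come from fragment ions.

The student, however, will report only where the protein ends. Both stem orders add 372.164 Da to the same residue, and neither moves the cleavage site. She should sequence the peptide as usual and report the last protein residue that the spectrum supports.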